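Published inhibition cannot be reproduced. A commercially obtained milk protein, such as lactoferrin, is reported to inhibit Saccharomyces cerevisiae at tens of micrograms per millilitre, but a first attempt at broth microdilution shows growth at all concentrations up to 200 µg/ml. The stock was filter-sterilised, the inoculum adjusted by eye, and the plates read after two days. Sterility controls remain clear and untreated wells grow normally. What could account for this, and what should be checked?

The leading suspects are the protein preparation and the medium. Check the supplier, form, species and iron saturation against the published method. Iron-saturated lactoferrin is often much less active, but even after iron removal, a pure, largely intact product can be roughly tenfold weaker than fragment-rich dairy powder, enough to put its MIC above your range. The fragments are a likely but unproven reason, since pepsin digests and lactoferricin can be far more potent than intact protein. Obtain a low-iron, dairy-grade lactoferrin and compare it with yours by SDS-PAGE, loading 2 and 100 µg to show the main band and minor fragments.

Lactoferrin acts partly by withholding iron and partly by direct effects on the cell. Rich media such as YPD can supply enough iron to overwhelm the first, while salts, calcium and magnesium suppress the second. A potent preparation can work at tens of micrograms per millilitre in standard RPMI, but match the published medium, pH and strain exactly.

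Next come the inoculum and reading time. Adjustment by eye can be severalfold out, and by two days a slowed culture may have caught up with the control. Count the cells and use the published density, or about 1,000 to 2,500 cells/ml, confirmed by plating. Incubate at 30 °C and read OD600 at intervals from 16 to 48 hours. Check the endpoint too, since wells at a reported IC50 still show obvious growth.

Filtration losses matter mainly with dilute stocks, so prepare about 10 mg/ml, use a low-binding PES or PVDF filter, and compare A280 before and after.

One plate per product, run together, can separate most of these causes. Run twofold dilutions from 2 mg/ml in both the original medium and the published one (or a dilute, low-iron version if they are the same), each at two inocula. Include amphotericin B as a positive control and a series with about 100 µM ferric iron. Inhibition that disappears with iron points to iron withholding, but does not exclude a role for fragments. If the products differ, strip iron from both, remeasure protein and iron, and retest to separate source from saturation.

If nothing inhibits, expose washed cells to the protein for two hours in 5 mM phosphate buffer and count colonies against a buffer control. Should that also fail, ask the authors for their strain and a sample of their material.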